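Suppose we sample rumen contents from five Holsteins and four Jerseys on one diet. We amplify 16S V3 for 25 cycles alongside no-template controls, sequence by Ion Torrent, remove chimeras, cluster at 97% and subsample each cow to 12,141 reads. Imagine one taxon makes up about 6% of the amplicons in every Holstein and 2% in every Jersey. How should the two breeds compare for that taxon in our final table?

The stated percentages already describe amplicons, so extraction efficiency, primer matching and 16S copy number have had their effects. Only subsequent steps can alter the comparison.

Ion Torrent sequencing makes homopolymer errors, which could cause some of this taxon's reads to be discarded or assigned to another cluster. Clustering at 97% absorbs most small errors, however, and the same sequence should suffer similar losses in both breeds. Erasing the difference would require losing about two thirds of its reads specifically in Holsteins, and nothing here suggests that.

Subsampling adds counting noise while preserving expected proportions. Of 12,141 reads, 6% is about 728 and 2% is about 243, with sampling standard deviations of roughly 26 and 15 reads. These are tiny beside a gap of nearly 490.

The final table should therefore show the taxon at about three times the relative abundance in Holsteins, with roughly 730 reads per Holstein and 240 per Jersey, and no overlap expected between breeds.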